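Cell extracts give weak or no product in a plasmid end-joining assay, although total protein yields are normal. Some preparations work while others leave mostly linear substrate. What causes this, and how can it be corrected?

Most likely, the end-joining factors are being poorly extracted or inactivated during preparation. Total protein mostly reflects abundant proteins, so it can look normal when nuclear Ku, DNA-PKcs, ligase IV or ligase III is lacking. Harvest healthy, growing cells, check lysis under the microscope, and scale buffer and salt to packed cell volume. Work cold with protease inhibitors and fresh DTT, aim for at least 5 mg/mL, and snap-freeze single-use aliquots.

The next possibility is inhibition by leftover salt or genomic DNA, which competes for Ku. Dialyze consistently into about 100 mM potassium acetate and ultracentrifuge viscous extracts. Marginal reaction conditions can also exaggerate differences, so for ligase IV-dependent joining, start with 1 mM fresh ATP, 0.5 to 2 mM magnesium and 10 to 20 ng of cohesive-ended DNA, titrating 10 to 40 µg of extract for two hours. With around 10 mM magnesium and little extract, joining can mainly reflect ligase III. This varies between systems, so check yours with ligase-deficient or immunodepleted extracts.

The quickest test is to run a good extract, a bad one and a mixture, keeping the amount of good extract constant. If the mixture fails, suspect an inhibitor. If it works, the bad preparation lacks activity, and blotting for ligases III and IV and Ku may show why. A band doesn't guarantee activity, so also try adding back the relevant purified ligase. Include T4 ligase alone to confirm that the substrate is ligatable.

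Treat reactions with SDS and proteinase K before loading, since bound protein traps products in the wells, and stain with SYBR Gold. If whole-cell preparations remain erratic, switch to nuclear extracts.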